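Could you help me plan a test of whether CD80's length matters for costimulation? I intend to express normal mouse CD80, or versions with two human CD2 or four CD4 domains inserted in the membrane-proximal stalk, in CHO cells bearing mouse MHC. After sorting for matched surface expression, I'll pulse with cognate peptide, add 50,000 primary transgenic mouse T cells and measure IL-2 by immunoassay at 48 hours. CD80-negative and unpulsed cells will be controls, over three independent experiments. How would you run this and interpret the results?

IL-2 at 48 hours reflects secretion minus consumption, driven by both TCR and CD28 signals. If length were irrelevant, all three CD80 lines should give similar peptide dose-response curves above the CD80-negative line. The question is what else could separate them.

The spacers might weaken CD28 binding, which would mimic a length effect. However, the binding site lies on the membrane-distal IgV domain, separated from the insertion by the IgC domain, and these domains generally fold independently. A large IL-2 loss would require substantial misfolding or obstruction in two different chimeras that both reach the surface normally. That is unlikely, and sorting with a conformation-sensitive antibody to the IgV domain largely covers it. Soluble CD28-Fc staining offers simple confirmation.

Separately sorted lines could also differ in MHC, changing the TCR signal. A severalfold difference would matter, but staining for MHC alongside CD80 keeps this small. Finally, saturating stimulation or IL-2 consumption could compress real differences. This mainly affects the extremes of the response, so a peptide titration should leave an informative range.

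A practical run would use sorted pools matched for CD80 and MHC, with roughly 20,000 to 50,000 CHO cells per well. Pulse with half-log peptide dilutions from roughly 1 nM to 10 µM, wash, and add 50,000 purified T cells, excluding native antigen-presenting cells that would supply their own CD80 and CD86. Compare curve position and maximum within each experiment. The likeliest result is strongest IL-2 with normal CD80, less with the CD2 spacer, and similar or lower output with the CD4 spacer, with unpulsed wells near background. That would support a dependence of costimulation on ligand length, without distinguishing poorer phosphatase exclusion from poorer engagement or colocalisation with the TCR. Overlapping, unsaturated curves above the CD80-negative line would indicate little length dependence over this range.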